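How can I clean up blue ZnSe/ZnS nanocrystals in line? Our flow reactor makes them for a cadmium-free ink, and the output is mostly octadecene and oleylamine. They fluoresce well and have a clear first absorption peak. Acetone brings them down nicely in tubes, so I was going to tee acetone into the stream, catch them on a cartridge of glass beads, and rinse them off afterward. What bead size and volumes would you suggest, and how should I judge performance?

Change the solvent before worrying about the beads: tee in methanol. Precipitating particles doesn't make them attach to glass. Ethanol flocs fail to adhere on their own, and acetone probably behaves likewise. Methanol leaves your octadecene as a second liquid phase, which coats hydrophobic beads with the nanocrystals still inside. You then wash impurities out of that coating.

Your material is a plausible but untested candidate, so try it in vials. Shake crude and beads with each solvent you are considering, and look under UV. A luminous coating on the glass is good, while loose clumps or floating drops predict losses.

Fill the cartridge with nonporous octadecyl-silanized beads, about 70–110 μm across. Bigger ones clean about as well but carry less. Send a dye pulse through and find the volume needed to recover 99.5% of its integrated signal. Call that VE.

Flush with methanol, then introduce the crude alongside more methanol at no more than 10 mL/min. Try 2 mL of crude for a 24 mL cartridge, leaving the last quarter of the bed dark. Breakthrough at this stage means you should look at wetting again and cut the load.

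Next pass about 2 VE of methanol, and only afterward about 0.5 VE of ethanol. Ethanol pulls out oil and ligands more effectively, so it also erodes the film holding your product. Trim that rinse if the effluent glows. Finally, switch to hexane and collect while you see emission.

Yield is (A × V) of product divided by (A × V) of feed, where A is the first-exciton absorbance corrected for dilution and V is volume. Mass removal is the waste residue, dried overnight at 100 °C, divided by the mass of crude. Check quantum yield and run GC for ligands too. Aim for the purity of one tube precipitation, with the benefit being unattended operation.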